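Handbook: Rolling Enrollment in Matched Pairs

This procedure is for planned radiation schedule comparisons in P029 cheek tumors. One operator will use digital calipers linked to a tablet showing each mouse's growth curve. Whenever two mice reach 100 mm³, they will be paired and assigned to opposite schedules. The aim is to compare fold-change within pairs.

Each value comes from closing the jaws around a cheek, probably including normal tissue, while viewing past readings. In irradiated P029 tumors followed this way, 100 mm³ often corresponds to almost no tumor on CT, and calipers show about 60% of CT change. Matching readings therefore need not mean matching tumors.

1. Mix vehicle-injected mice with mice ready for pairing, to reveal what tumor-free cheeks read.
2. Hide the tablet and implantation records from an independent measurer, since expectation likely influences readings.
3. Collect two rounds, reshuffling between them and entering zero for impalpable tumors, to test whether the groups separate repeatably.
4. If they separate, blinded readings may be used for entry. If they overlap, try pairing on cone-beam CT volumes from automated left-right head comparison, because these are repeatable.
5. Supply or verify every fold-change baseline by imaging, because detecting a tumor does not validate its size.

Is imaging certain to produce better-matched arms? No, that benefit has not been demonstrated. Still, pair on CT whenever the blinded check fails.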